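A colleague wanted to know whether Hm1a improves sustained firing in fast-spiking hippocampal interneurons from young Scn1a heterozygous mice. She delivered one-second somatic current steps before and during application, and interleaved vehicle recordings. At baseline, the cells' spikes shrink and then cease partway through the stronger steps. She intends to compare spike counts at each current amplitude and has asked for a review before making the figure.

Traces like these arise when too few sodium channels remain available to sustain rapid firing. Long steps can miss an activator when cells already fire steadily and the benefit lies in their response to near-threshold synaptic input. That situation calls for a fixed synaptic stimulus set to about 50% spike probability. Her cells, however, fail during the step itself, so her protocol directly exposes the defect she hopes to correct. She should proceed, comparing each cell's counts at matched currents and judging the changes against vehicle.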